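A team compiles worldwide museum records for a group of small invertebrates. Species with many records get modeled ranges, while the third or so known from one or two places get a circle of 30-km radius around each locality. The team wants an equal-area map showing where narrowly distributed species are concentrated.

**1. Why not score each species by the inverse of its range area, A?**

A lone record usually understates a range. Its circle covers 2,827 km², so that species would count 35 times as much per cell as one occupying 100,000 km². Places that collectors happened to visit would look like centers of endemism.

**2. What should be summed in each cell instead?**

Keep all species and sum 1/(A + c), starting at c = 60,000 km², about twenty circles' worth. The ratio becomes 2.5. The constant must reach the range sizes these species might really have, which is why a minimum area of two circles fails: it leaves a ratio of 18.

**3. How is the final constant chosen?**

The starting value is an unvalidated visual judgment, so map c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Take the smallest at which isolated specks largely fade and small, well-documented centers survive. Going too high approaches plain richness. Report which centers change, and compare the rest with smoothed record density.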